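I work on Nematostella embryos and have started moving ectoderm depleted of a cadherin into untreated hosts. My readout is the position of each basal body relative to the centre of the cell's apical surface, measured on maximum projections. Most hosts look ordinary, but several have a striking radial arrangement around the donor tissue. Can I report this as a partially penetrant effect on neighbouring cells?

First check whether those transplants healed flat. In Clytia, poorly integrated grafts can organise distant polarity without any candidate knockdown. The evidence is limited and may not transfer to Nematostella, but your projections would hide the telltale protrusions.

Image cortical actin in uncompressed embryos and reconstruct side views. Have someone who cannot see the basal bodies flag protrusions, radial rosettes and smooth borders ringed by elongated cells, taking unoperated ectoderm as the baseline. Do the same for plenty of control transplants lacking only the knockdown.

Base your claim on flush, unflagged transplants. Report the flagged fraction for each treatment, especially as cadherin loss could itself hinder integration. Compute atan2(Δy, Δx) from centroid to basal body, and compare circular means and spreads on each side of the patch, treating embryos as replicates. Note where each patch lies, too, since a nearby Wnt3 source can mask reversal in Clytia.

Finally, make mosaics by blastomere injection. If the radial pattern persists in flat tissue and is absent from controls, it may well be real.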